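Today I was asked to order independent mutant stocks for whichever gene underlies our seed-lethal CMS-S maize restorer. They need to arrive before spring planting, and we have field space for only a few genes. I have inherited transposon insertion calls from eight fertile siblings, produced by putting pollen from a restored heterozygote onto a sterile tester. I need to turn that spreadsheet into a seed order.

I should build the order from insertions found in at least seven siblings, including the sevens even if there are eights. Many genes can mutate to restore pollen, and this cross selected any grain in which that happened. One sibling could owe its fertility to another gene entirely. If I let it veto a candidate, I could spend the season growing the wrong stocks.

Is one absence enough? I don't know our exception rate, so I'll assume 4% and revise it after genotyping more siblings. Requiring eight keeps the cause with probability 0.96^8, about 72%. Allowing one absence adds 8 × 0.04 × 0.96^7, bringing that to 96%. Only 9/256 of unlinked insertions heterozygous in the father alone should slip through, which seems affordable.

Before ordering, I'll check absences by PCR. I'll also plan crosses between any noncarrier's line and a known CMS-S heterozygote. Normal kernels would indicate a different restorer, while about half defective would count against that candidate. The ordered alleles must then restore pollen and fail to complement the seed defect.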